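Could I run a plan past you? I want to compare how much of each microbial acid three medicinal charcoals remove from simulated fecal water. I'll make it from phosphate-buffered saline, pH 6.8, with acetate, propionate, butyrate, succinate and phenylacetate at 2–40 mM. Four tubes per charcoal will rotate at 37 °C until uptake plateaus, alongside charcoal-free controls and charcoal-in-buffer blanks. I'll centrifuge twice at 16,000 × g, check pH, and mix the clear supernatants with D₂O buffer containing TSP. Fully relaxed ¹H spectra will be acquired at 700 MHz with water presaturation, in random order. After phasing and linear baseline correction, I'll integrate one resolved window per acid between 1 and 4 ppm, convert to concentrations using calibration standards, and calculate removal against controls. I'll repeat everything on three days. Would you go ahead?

Each acid starts in solution, and we want charcoal to be the only reason that less of it reaches the spectrometer. Could it escape into the headspace? At pH 6.8, the short-chain acids are roughly 99 percent ionised, so evaporation should be slight. Losses to tube walls should also occur in the charcoal-free controls. Microbial consumption is conceivable at 37 °C, but this is a defined salt solution without a fecal inoculum or added nitrogen, so losing millimolar amounts is unlikely.

At the charcoal, the acids compete for sites, and phenylacetate will probably bind best. That competition belongs in the comparison, since we want removal from a mixture. Charcoal could shift the pH and thereby change adsorption, but your pH check would reveal it. Waiting for a plateau keeps different uptake speeds from masquerading as different final removal.

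During centrifugation, bound acid goes into the pellet along with some trapped liquid. Losing that liquid does no harm, because we measure concentration in the supernatant. Remaining fines could bind TSP or broaden peaks, but two hard spins should leave very little, and TSP is added only after separation. Any appreciable binding would show as a weakened or broadened reference peak.

Material can also travel the other way. Medicinal charcoals may release sweeteners or binders, which could overlap the phenylacetate signal near 3.5 ppm and hide some removal. Your charcoal-in-buffer blanks would expose that, and you are choosing resolved windows. The protons we integrate are carbon-bound and will not exchange appreciably with D₂O under these conditions. They also lie far enough from water to escape most presaturation, while full relaxation and calibration standards support the conversion to concentration. Dilution cancels against the controls.

I would go ahead as planned. I'm fairly confident that the remaining risks are either small or visible in checks you already have, so the results should fairly compare how much of each acid the three charcoals remove from this simulated fluid at the dose you test.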